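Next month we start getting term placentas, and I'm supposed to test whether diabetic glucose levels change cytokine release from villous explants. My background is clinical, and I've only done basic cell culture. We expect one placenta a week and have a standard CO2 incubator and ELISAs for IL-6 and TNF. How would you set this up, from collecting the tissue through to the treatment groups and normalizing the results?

I'd compare 5.5, 10 and 25 mM glucose for 48 hours within each placenta, so every donor is her own control. Plan on two pilot placentas, then eight to ten for the study. Use prelabor cesareans without diabetes, infection or preeclampsia, since these conditions and labor all alter cytokines.

Start within 30 minutes of delivery if you can. Sample four or five sites midway between cord and margin, avoiding infarcts, and carry them in cold PBS. In the hood, trim off the decidua, chorionic plate and large vessels, cut 5 to 10 mg pieces, and rinse until the wash is clear. Put three pieces from different sites in each well of a 12-well plate with 2 mL of low-glucose DMEM, 5 to 10% FBS from one lot, and penicillin-streptomycin. Check the bottle, because high-glucose DMEM is already 25 mM. Rest them overnight, as cutting itself triggers cytokine release, then change to treatment medium.

Run each group in triplicate. The 10 mM arm reflects poorly controlled diabetes, while 25 mM is an extreme challenge. Add an osmotic control of 5.5 mM glucose plus 19.5 mM mannitol, and 100 ng/mL LPS as a positive control. Your incubator at 37°C and 5% CO2 is fine, though term villi normally see nearer 5 to 8% oxygen, so report that limitation.

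Collect and replace the medium at 24 hours and collect again at 48. Spin it and freeze aliquots at −80°C. Use the pilots to check glucose depletion, increasing the volume if needed, and to find ELISA dilutions. IL-6 usually needs substantial dilution, whereas TNF may need a high-sensitivity kit. Measure LDH in fresh medium to check for tissue damage.

Finally, blot and weigh each well's tissue and report pg released per mg (concentration times volume, divided by weight). Total protein works if weights prove erratic. Average the triplicates and analyze log values by repeated-measures ANOVA, with the placenta as your n.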